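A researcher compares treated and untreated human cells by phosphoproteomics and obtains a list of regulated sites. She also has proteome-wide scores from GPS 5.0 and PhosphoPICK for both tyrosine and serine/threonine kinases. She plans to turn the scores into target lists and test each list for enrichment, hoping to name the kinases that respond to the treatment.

Question 1. Why might the strictest setting obscure which kinase responded?

Answer. If tightening removes unshared targets proportionally faster than shared ones, lists converge and give similar enrichment signals. Expect this for GPS 5.0 tyrosine kinases, including distantly related ones, as the false-positive rate drops from 15% to 4%. PhosphoPICK and GPS serine/threonine lists generally move apart instead.

Question 2. How should she decide on settings?

Answer. Using known phosphosites from one reference proteome, she should compute J = |A ∩ B|/|A ∪ B| for every pair of target lists A and B. She does this at low, medium and high stringency within each predictor and class. The best setting leaves the fewest kinases with a partner at about 0.5 or higher while preserving acceptable coverage. Any remaining partners are interpreted jointly.

Question 3. How can she investigate lists that converge?

Answer. She can delete the sites assigned to the most kinases and recompute J. A fall points to a common core. If strict assignments per site also climb with the number of databases listing it, study bias is plausible, though not established as the cause.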